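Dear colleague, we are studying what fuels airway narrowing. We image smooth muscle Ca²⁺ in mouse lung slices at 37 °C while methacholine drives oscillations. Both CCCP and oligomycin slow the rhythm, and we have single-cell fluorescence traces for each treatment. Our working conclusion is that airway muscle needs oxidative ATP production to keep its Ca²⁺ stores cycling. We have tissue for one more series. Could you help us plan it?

Spend that tissue on finding out whether an antioxidant protects against either drug. When oligomycin stalls ATP synthase, electrons back up in the respiratory chain and can generate reactive oxygen species (ROS). These can quiet oscillations that rely on IP₃ receptors, so your two inhibitors could agree without energy shortage explaining either.

Divide each mouse's slices among six conditions: vehicle, 1 µM CCCP, 1 µM oligomycin for 20 minutes, and the same three with 10 µM MitoTEMPO. Record each airway before and after dosing.

Use spare slices for both total ROS and superoxide, as the latter alone may show nothing. Validate the probes with pyocyanin as the positive control and N-acetylcysteine as the negative. Check with TMRE that mitochondria depolarize under CCCP only. If uncaging is available, release IP₃ under oligomycin and again after adding CCCP. Losing the response only at the second stage points to different actions.

For analysis, divide each F/F₀ trace by its asymmetric least squares baseline and extract spike height and rate. Track the slow plateau separately, because a steady one makes reduced influx unlikely. Express inhibition as 1 − after/before and average within each mouse. Then test antioxidant against no antioxidant directly, pairing by mouse, or using Welch's test if groups come from different mice.

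If MitoTEMPO protects only against oligomycin, that effect is at least partly oxidative. CCCP probably works by depolarization, perhaps preventing mitochondrial Ca²⁺ uptake beside the receptors. Protection against both makes ROS a candidate for both. Where slowing persists, confirm that ROS stayed down and assay ATP before blaming it.

The evidence comes from arteries at room temperature, and laboratories disagree. Warm airways could really be limited by ATP, so let your slices decide.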